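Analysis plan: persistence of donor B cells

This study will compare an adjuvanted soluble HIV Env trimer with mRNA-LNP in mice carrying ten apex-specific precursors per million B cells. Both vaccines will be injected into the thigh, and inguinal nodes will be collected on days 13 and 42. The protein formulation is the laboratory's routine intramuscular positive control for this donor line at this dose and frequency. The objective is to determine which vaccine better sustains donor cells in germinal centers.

The intramuscular groups will be compared directly. A common route can mislead when a protein scarcely primes from muscle, as can happen with apex trimer in Sigma adjuvant, and intraperitoneal dosing with spleen sampling is then needed to test its activity. This formulation already primes these precursors from muscle under the planned conditions, so no intraperitoneal arm is required. For each mouse, we will calculate epitope-specific donor cells as a percentage of germinal center B cells. We will report the difference between vaccines, with a confidence interval, at each time point.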